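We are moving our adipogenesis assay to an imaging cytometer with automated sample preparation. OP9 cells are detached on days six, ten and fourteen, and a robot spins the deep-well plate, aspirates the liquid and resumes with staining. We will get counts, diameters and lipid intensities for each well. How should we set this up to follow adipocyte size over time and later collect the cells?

Cultured adipocytes can either sink or float, so a spin can determine what your cytometer sees. Six-day OP9 pellets should include every stage, around 7–40 µm, with plenty of cells beyond 35 µm. Yet C3H10T1/2, mouse ear mesenchymal and human marrow stromal adipocytes can rise. Why cultures differ is unresolved, and the qualitative OP9 evidence does not cover your later days, when the robot might aspirate adipocytes.

At each time point, withdraw a mixed portion before spinning. Spin gently and have the robot save the liquid, surface included, in a second plate. Image all three samples for lipid-rich cells with nuclei. Compare the pellet's counts and sizes with the unspun portion, chiefly above 30 µm. Trace deficits to the saved liquid, where free lipid points to breakage. Allow disposal only after this check, and grade maturity using both diameter and droplet morphology.

For collection, take off and wash any floating layer. Where adipocytes sediment or you want set sizes, use a gentle size separator, such as a calibrated micropillar array.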